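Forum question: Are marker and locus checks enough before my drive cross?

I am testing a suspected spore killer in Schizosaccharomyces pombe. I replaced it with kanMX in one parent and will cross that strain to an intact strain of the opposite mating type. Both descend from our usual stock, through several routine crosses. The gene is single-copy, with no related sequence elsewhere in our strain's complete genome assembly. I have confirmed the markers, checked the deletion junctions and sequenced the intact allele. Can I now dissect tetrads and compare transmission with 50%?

Best answer: Yes, go ahead as planned.

Extra checks are needed when a driver belongs to a gene family, as the wtf genes do. During an ordinary cross, a paralog can acquire part of the driver's sequence, apparently by gene conversion, and become an antidote that weakens or hides drive. For those genes, you would sequence the closest paralogs, especially antidote-only ones, in both actual parents, however closely related the stocks were. Your gene has no relatives in the genome, so there is no paralog to convert and nothing to screen.

The usual procedure is the right one.

1. Mate and sporulate the intact and deletion strains. Alongside them, set up intact by intact and deletion by deletion crosses to establish baseline spore viability.
2. Dissect tetrads from independent matings and record how many spores form colonies.
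3. Replica-plate onto G418. Sensitive colonies carry the intact gene, and resistant colonies carry the deletion. Also score an unlinked marker, which should appear in about half of the survivors.
4. Calculate transmission, T, as the number of intact-gene colonies divided by all colonies scored. Give a confidence interval and compare it with 50%.
5. If T exceeds 50%, estimate the fraction of deletion spores killed as k = 2 − 1/T. For example, a T of 80% would mean that three quarters of them die.
6. Check the pattern of death. A killer should cause excess loss of deletion spores in the heterozygous cross. If the deletion by deletion cross is also sickly, consider an ordinary spore viability defect.

If you find no drive, test a single integrated copy in a divergent isolate against an empty-vector control before calling the gene inactive, since any phenotype can depend on background. Otherwise, read the transmission ratio in the ordinary way.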